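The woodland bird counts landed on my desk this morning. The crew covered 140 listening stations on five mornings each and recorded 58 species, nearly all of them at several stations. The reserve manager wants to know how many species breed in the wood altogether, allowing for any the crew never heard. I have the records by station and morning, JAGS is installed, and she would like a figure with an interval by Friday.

Normally I would fit a data-augmented occupancy model and extend the run until R-hat for richness N settled. That could waste the week. With a Beta(0.001, 1) inclusion prior in JAGS, inclusion indicators can barely move when hardly any species were overlooked, sending R-hat beyond 1.5 or even to infinity. Thin surveys usually escape this, although their estimates are broad and often too high.

So I first need to know which kind I have. From a pilot fit, I will draw occupancy ψ and detection p from the community distributions and average [1 − ψ(1 − (1 − p)^5)]^140, the chance of missing a species.

I expect nearly zero. In that case, I will start the unobserved species all excluded in one chain, half included in another and all included in a third. Otherwise, three chains parked at 58 could pass for certainty. I will judge the hyperparameters on their own diagnostics, look at every trace of N and tell the manager if it keeps sticking.

Should the average exceed roughly 15–20%, I will say that birds may have been overlooked but the total is unreliable.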